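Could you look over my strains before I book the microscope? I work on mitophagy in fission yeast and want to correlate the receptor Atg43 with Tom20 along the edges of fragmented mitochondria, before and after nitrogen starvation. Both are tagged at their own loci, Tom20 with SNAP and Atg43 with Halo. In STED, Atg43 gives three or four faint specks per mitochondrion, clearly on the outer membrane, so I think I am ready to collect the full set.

Rebuild the strain first. Those specks establish where Atg43 lives, but their positions largely reflect which few molecules were labelled and detected. That noise drags correlation towards zero.

Move Halo, which usually labels better than SNAP, onto Tom20 and use STED to outline the membrane. Record Atg43-GFP confocally, before STED, to collect more molecules and photons per spot. Check alignment, then correlate both intensities along the Tom20 outline. Your answer will have confocal resolution. This choice rests on observed signal quality, so pilot it where Atg43 is faintest.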